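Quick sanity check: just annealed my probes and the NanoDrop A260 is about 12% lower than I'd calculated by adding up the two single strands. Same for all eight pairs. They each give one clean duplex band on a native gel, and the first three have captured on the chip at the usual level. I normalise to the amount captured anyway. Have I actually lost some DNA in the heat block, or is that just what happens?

That's just what happens. Bases stack more tightly in a duplex and absorb less at 260 nm, so annealed DNA reads lower than the sum of its single strands. This is hypochromicity, and 12% is well within the usual range.

The same drop across all eight pairs, clean duplex bands and normal capture all say your probes are fine. Heating doesn't remove DNA, and any evaporation would have pushed the reading up.

For stock concentrations, use the amounts of single strand you put in and the final volume, or a duplex extinction coefficient that corrects for hypochromicity. Since you normalise to the amount captured, your results aren't affected either way, so go ahead with the other five.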